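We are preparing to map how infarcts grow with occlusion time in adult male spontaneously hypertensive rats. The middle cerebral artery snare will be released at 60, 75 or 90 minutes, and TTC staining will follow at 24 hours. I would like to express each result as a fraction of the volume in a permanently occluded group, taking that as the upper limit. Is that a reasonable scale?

These volumes arise because the tissue short of blood dies progressively, and prompt reflow rescues much of it. After 60 to 90 minutes of occlusion in your model, infarcts reach only about a third of the permanent volume or less.

The permanent value can fail as a limit when reopening is much later. Release at 6 hours can give about 1.5 times that volume at 24 hours, although labs differ and anyone working that late should check it locally. Your longest occlusion is 90 minutes, well within the 4 hours for which the limit is reasonable.

Randomize rats among your three durations and permanent occlusion, with matched anesthesia and feeding. Confirm reflow by eye and collect every brain 24 hours after the snare is tightened. Measure blind, multiplying the difference between contralateral area and surviving ipsilateral area by slice thickness and adding over slices. Divide each group's mean by the permanent mean, and give a confidence interval.

Go ahead with permanent occlusion as the top of your scale.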